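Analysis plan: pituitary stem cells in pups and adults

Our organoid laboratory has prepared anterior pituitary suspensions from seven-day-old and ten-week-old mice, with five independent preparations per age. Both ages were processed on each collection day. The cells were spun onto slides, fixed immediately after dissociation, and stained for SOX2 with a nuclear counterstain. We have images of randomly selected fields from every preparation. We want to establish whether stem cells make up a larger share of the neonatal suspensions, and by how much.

Most people would start by comparing the SOX2-positive fraction between ages directly, and that is the right analysis here.

A direct comparison of these ages misleads when the outcome is organoid formation in medium optimized for adults. That factor-rich medium suppresses neonatal outgrowth and pulls the result toward no difference, so both ages must also be grown in a reduced medium. Our cells were fixed immediately after dissociation. No growth medium had a chance to affect the measurement, and no additional culture conditions are needed.

1. We will code the images so that the scorer does not know the donor's age.
2. We will exclude unfocused fields and unresolvable clumps under rules written before scoring begins.
3. We will set the threshold for nuclear SOX2 using negative staining controls, applying it equally to both ages within each staining batch.
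4. We will count intact nuclei and SOX2-positive nuclei, then sum across fields within each preparation. Its fraction will be positive nuclei ÷ total nuclei.
5. A second scorer will recount a random subset of images, and disagreements will be settled before the codes are broken.
6. We will treat the preparation as the experimental unit, giving five values per age, because fields from one suspension are not independent.
7. We will fit a linear model to the log-transformed fractions, with age and collection day as factors, and inspect the residuals. The age effect will be tested two-sided at the 0.05 level.
8. We will plot every preparation and back-transform the age coefficient to report a neonatal-to-adult ratio with its 95% confidence interval.

Our conclusion will concern the frequency of SOX2-positive cells in the recovered suspensions. That may differ from their frequency in intact glands, and it does not measure their ability to form organoids.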